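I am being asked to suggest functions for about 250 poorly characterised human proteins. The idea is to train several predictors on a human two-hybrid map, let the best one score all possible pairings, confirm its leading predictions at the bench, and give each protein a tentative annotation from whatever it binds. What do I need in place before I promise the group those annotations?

A hasty report would treat every confirmed hit as a clue to function. But an unknown protein that binds itself gives me no annotated partner to borrow from. In this kind of map, a predictor can score near the top and confirm well with a list made almost entirely of homodimers. I could finish the bench work with hardly anything to annotate.

So my first job is to count self-pairs in each model's top list. If they are common, I will drop them from the candidates and the held-out positives, drop training pairs from the candidates, and rerank. Precision and area under the precision-recall curve on that set will decide between models. Self-interaction predictions get their own table.

I also want to see whether the remaining predictions crowd around hubs or a few families, and whether they beat simply multiplying the two proteins' training interaction counts.

The masked list is my best first try for partners, though its yield could be high or low. I will assay from it and base annotations only on confirmed pairs of different proteins.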